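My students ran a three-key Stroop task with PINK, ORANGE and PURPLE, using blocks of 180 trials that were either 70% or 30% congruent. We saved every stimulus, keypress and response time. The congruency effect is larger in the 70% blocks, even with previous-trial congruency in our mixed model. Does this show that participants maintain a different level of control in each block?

Not yet. Each word retrieves the response from its own last occurrence, often several trials back, which disproportionately speeds congruent trials in your 70% blocks. Previous-trial congruency misses this.

Before filtering, find that occurrence within participant and block. Code `match` as +0.5 if its response is required now, and −0.5 otherwise. Exclude first occurrences and trials with current, previous or last-occurrence errors. Fit your model with and without `match` on identical trials. If the congruency-by-block interaction vanishes, retrieval suffices. Results elsewhere are mixed, so let this comparison decide for your data.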